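Warm digestion with detergent and proteinase K is meant to release RNA from tough-skinned nematodes. It gives a normal yield, but the RNA can be fragmented, probably because nucleases keep working during slow lysis. A concentration reading misses the damage.

Culture medium supplemented with keto isoleucine can likewise lose the vitamin riboflavin before any cells arrive, through an unknown mechanism. Anyone who assumes the original concentration credits the cells with that loss. In both cases, material changes during a step assumed to preserve it.

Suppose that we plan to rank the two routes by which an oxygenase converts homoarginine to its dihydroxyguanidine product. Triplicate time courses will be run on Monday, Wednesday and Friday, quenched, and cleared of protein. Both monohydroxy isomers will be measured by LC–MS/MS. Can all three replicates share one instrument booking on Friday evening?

Here the supposedly harmless step is storage, and what disappears may resurface as another analyte. Dihydroxyarginine can revert to monohydroxyarginine without enzyme. If its homologue does too, Monday's samples will understate double hydroxylation and may support a route that the enzyme never takes.

Before booking, analyze a pilot supernatant immediately, then after several hours, a day and a week at room temperature, with an internal standard. Any isomer that grows as the dihydroxy product falls has a nonenzymatic source and cannot be called an intermediate on its presence alone. Unless the pilot shows stability, book three sessions and inject every sample after the same short delay.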